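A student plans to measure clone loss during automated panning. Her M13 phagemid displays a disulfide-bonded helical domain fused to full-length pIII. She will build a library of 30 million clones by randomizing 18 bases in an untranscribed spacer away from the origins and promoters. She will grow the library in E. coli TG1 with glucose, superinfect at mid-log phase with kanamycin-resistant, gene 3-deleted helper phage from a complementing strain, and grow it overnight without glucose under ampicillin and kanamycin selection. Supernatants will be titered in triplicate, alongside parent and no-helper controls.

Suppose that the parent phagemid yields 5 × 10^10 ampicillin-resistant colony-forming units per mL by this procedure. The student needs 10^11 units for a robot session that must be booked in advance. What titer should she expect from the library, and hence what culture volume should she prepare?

The position of the randomized bases determines how far the parent can serve as a guide. These 18 bases lie in an untranscribed spacer, away from the origins and promoters, so every clone encodes the same fusion protein under the same control. The phagemids are also the same length and should be copied and packaged alike.

Consider why a library often yields less than its parent. When the displayed protein is randomized, some variants contain stop codons, fold badly or are poorly exported. That matters especially with a helper lacking gene 3, because the fusion must then supply all the pIII needed to release infectious particles. Here, however, no coding sequence changes, so there is no such burden of defective variants. A rare spacer might create a promoter or otherwise slow growth, but rare clones will barely move the total titer.

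Could the disulfide-bonded domain itself reduce infectivity, or could this helper give low yields? Both are possible, but the parent was measured with the same domain, helper and procedure, so those costs are already included in its titer. The measurement is also in ampicillin-resistant colony-forming units, the same units she needs, so no conversion from physical particles is required. She should therefore expect about 5 × 10^10 units per mL, and can be fairly confident of that within ordinary variation between cultures.

Dividing 10^11 by that titer gives a minimum of 2 mL. Since she is measuring clone loss, the culture must also carry the whole library through superinfection. At roughly 3 × 10^8 cells per mL in mid-log phase, 2 mL holds about 20 cells per clone, whereas 10 mL holds about 100, giving less abundant clones a better chance of being represented.

She should go ahead and book the robot, then superinfect and grow a 10 mL culture by the planned procedure. That should yield about 5 × 10^11 units, five times what the session requires.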